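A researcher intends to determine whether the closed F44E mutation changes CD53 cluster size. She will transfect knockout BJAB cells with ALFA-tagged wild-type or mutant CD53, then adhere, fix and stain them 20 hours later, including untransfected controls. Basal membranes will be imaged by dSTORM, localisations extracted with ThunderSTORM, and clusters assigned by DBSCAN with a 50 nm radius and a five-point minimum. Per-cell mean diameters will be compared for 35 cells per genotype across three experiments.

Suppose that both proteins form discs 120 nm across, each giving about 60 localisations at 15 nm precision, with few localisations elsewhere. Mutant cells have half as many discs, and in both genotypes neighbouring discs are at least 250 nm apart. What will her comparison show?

Let's put the sizes beside the DBSCAN settings, since a fixed radius and threshold could split discs, lose them or join them together. A 120 nm disc covers roughly 11,000 nm², and a 50 nm search circle covers roughly 8,000 nm². With 60 localisations per disc, a central point has around 40 neighbours, and a point on the rim has around 15. Both comfortably exceed the minimum of five. We would need severalfold fewer localisations before discs began to fray or disappear, so each should be recovered essentially whole.

Could the more numerous wild-type discs merge and look larger? Even if the 250 nm spacing is measured centre to centre, we have 130 nm between edges. Letting points stray outward by 30 nm on each side, twice the localisation precision, still leaves 70 nm, which exceeds the search radius. Bridging would need unusually large errors or intervening background points, and there are few of those. Mergers should be too rare to shift the per-cell means appreciably. Halving the number of discs also leaves the density inside each one unchanged, and that local density is what DBSCAN responds to.

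We should still distinguish the measured diameter from the true one. The 15 nm uncertainty blurs each edge, so an outline-based estimate might be roughly 130 to 160 nm, depending on how diameter is defined. But both genotypes have the same shape, localisation count and precision, so they receive the same bias. Having fewer discs makes each mutant cell's mean somewhat noisier without moving its expected value.

Her comparison should therefore show essentially the same mean cluster diameter for wild type and F44E, correctly reflecting their equal sizes. The mutation's effect will appear as about half as many clusters per unit membrane area, which she should report alongside the diameters.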